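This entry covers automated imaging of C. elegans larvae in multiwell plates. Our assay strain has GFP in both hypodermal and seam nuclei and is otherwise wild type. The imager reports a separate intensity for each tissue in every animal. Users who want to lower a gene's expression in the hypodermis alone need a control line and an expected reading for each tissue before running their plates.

The usual approach assumes that systemic RNAi silences both tissues, which can greatly overestimate seam knockdown.

1. Drive an intron-spaced GFP hairpin with dpy-7syn1, because native dpy-7 is weakly active in dividing seam cells.
2. Keep the ordinary background and expect dim hypodermis beside bright seam, since silencing can stay local.
3. Lock each tissue's exposure on non-carrier siblings so that readings are comparable.
4. Check both reporters in every line, as the evidence is qualitative and other labs' results vary.
5. Retest seam dimming in sid-1 mutants. Recovery indicates transport, while persistence suggests promoter leakage.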